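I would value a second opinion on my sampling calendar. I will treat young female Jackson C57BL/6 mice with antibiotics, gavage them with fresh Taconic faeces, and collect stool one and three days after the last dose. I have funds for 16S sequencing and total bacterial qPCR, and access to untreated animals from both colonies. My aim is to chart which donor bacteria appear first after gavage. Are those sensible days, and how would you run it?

Yes, those days suit your question.

Sampling so early causes trouble when someone needs the recipients to carry a finished donor community, for example before testing a diet. Stool in these mice takes about a week after gavage to resemble that of Taconic donors, so a day-three intervention acts on a partial community. You, however, want to know who arrives first. The partial community is your subject, and waiting a week would let the interesting period pass. Switching to co-housing would also change the question, since it is colonization after gavage that you want to describe.

I would run it as follows.

1. Collect stool from untreated Jackson and Taconic mice. These references let you identify sequence variants specific to each colony.
2. Give recipients ampicillin at 1 g/L, neomycin at 1 g/L and vancomycin at 0.5 g/L in their drinking water for seven days, followed by one day of plain water.
3. Gavage fresh Taconic faeces on two consecutive days, and record the times so that each sample can be dated from both doses.
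4. Collect pellets from individually identified mice one and three days after the last dose.
5. Sequence these with the references. Sort variants into donor-specific, native and shared, leaving the shared ones unassigned.
6. For each mouse, list the donor-specific variants detected on day one, those first detected on day three, and their relative abundances.

Use the qPCR to describe overall bacterial numbers. Expect these to recover within a day of gavage while membership is still changing, and take the order of appearance from the sequences. A recipient that looks only partly like its donor on day three is behaving as expected and belongs in your chart.

Go ahead with gavage, and keep both early collections.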